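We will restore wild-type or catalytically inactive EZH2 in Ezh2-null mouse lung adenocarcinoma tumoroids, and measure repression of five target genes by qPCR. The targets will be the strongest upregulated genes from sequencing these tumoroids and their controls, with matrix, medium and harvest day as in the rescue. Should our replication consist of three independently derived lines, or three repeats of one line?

Replication only helps if the chosen genes are able to respond, so I first asked where the list comes from. Target lists can fail when carried between growth conditions. In KRAS-driven, Trp53-null lung tumor cells, for example, Ezh2 loss raises Hox genes in monolayers but leaves them off in tumoroids, probably owing to leftover H3K27me3. A rescue scored on those genes would have nothing to repress.

That failure requires a borrowed list, and nothing here is borrowed. Every target will have been picked because it rises in the very cultures being tested.

Go ahead with the panel, and use three independent lines, since repeats of one can't reveal variation between lines. Give each line both constructs and empty vector. A methylation-dependent target should fall with the wild-type enzyme alone.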